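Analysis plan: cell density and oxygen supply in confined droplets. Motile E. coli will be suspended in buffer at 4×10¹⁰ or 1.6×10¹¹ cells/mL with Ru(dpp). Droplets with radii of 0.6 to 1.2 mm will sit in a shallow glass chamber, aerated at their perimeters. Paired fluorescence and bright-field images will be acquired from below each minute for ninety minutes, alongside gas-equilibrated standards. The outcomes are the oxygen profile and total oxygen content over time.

Intensity will be converted only where cells remain motile. Cells in an exhausted centre settle and attenuate the fluorescence, which would be misread as oxygen. Density-matched mixed standards lack this layer, and transmitted light does not resolve depth, so neither offers a dependable correction.

1. We will estimate penetration as L = √(D·c_sat/(k·n)), where D is oxygen diffusivity, c_sat its saturation concentration, n cell density and k about 4×10⁴ molecules per cell per second. Our densities give roughly 400 and 200 µm, so cores are expected at all planned radii.

2. We will outline each dense core from bright field alone and confirm loss of swimming at high magnification.

3. Outlines will be redrawn for every frame, because cores can develop in minutes and then persist or disappear over about an hour.

4. Each core will be masked and reported as inferred anoxic. Where none exists, the entire droplet will be analysed.

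5. Background-corrected shell intensity will be averaged by distance from the edge. The dense band at the air interface will be flagged for possible scattering.

6. We will compute F = I/I_air and c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is the normalised anoxic standard. An empirical curve will replace this relation if the standards depart from it. Edge values will not be fixed at saturation, since interfacial transfer may be slow.

7. Total oxygen will be the sum of concentration times volume over the shell's rings.

8. We will check that the initial shell width is near L and that oxygen falls to about zero at the core boundary. Any apparent recovery further inward will be treated as optical, since glass admits no oxygen.

The report will state that core anoxia rests on the shell profile, motility loss and transport modelling. That inference will be withheld if cells are immotile for other reasons. Direct confirmation would require a readout such as lifetime imaging.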